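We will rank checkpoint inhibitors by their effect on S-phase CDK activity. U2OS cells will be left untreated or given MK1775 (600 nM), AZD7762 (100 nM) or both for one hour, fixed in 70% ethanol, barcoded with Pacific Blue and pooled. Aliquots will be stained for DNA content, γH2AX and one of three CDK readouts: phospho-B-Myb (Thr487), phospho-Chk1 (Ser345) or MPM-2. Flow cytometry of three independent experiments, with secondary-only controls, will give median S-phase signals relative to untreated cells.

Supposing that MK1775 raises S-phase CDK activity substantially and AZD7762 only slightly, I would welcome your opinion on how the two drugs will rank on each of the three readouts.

It helps to trace each phosphate from its kinase to your median. B-Myb Thr487 is a CDK site, and MPM-2 recognises phosphorylated, proline-directed motifs, many of them made by CDKs. Other kinases and nonspecific binding can add background, which secondary-only controls capture only partly. That should mainly compress the fold changes, since reversing them would require a large, drug-specific contribution. Mitotic cells stain intensely, but the DNA gate excludes most and the median resists the remainder.

Chk1 Ser345 gets its phosphate from ATR, so CDK activity reaches it only indirectly, through replication stress. AZD7762 blocks Chk1's catalytic activity while leaving that site available. Inhibiting Chk1 increases origin firing and fork stress, which activates ATR, and also weakens the Chk1-dependent feedback through PP2A that removes the phosphate. Phospho-Ser345 therefore accumulates, typically strongly and within an hour, even if CDK activity barely changes. MK1775 can raise it too, but must first generate stress, and leaves the removal route working. This difference is large enough to change your ranking.

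Further along, ethanol fixation should retain enough of these epitopes, and pooling gives every treatment the same antibody exposure. Provided your DNA dye is spectrally separate from Pacific Blue, which Hoechst and DAPI are not, those steps should preserve the differences that were in the cells.

I expect MK1775 to rank clearly above AZD7762 on phospho-B-Myb and MPM-2, with AZD7762 only slightly above untreated and the combination near or above MK1775. On phospho-Chk1, I expect the order to reverse, with AZD7762 above MK1775 and the combination probably highest, although the margin needs measuring. Rank CDK activity using the first two, and treat Ser345 as a marker of ATR signalling and Chk1 inhibition alongside γH2AX. For a third CDK readout, use a direct substrate such as phospho-BRCA2 (Ser3291), and check that a brief CDK inhibitor treatment lowers it.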